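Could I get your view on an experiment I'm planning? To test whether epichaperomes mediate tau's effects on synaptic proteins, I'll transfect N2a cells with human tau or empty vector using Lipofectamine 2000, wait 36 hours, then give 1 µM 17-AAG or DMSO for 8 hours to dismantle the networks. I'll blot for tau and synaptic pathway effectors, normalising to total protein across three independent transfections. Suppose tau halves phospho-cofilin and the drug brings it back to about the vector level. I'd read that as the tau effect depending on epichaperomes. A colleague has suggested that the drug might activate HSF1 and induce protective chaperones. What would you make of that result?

My phospho-cofilin band reports the balance between LIM kinases and phosphatases such as slingshot, along with cofilin abundance. It can't tell me which pool of HSP90 the drug hit, so I need to ask what 17-AAG would do if epichaperomes played no part.

It inhibits ordinary HSP90 too, and 1 µM for eight hours is a typical exposure for activating HSF1 and inducing HSP70 and small heat shock proteins. Your colleague's mechanism is therefore likely to be operating. Those chaperones can bind tau, and HSP90 inhibition also promotes its degradation. Removing or neutralising much of the tau could give the whole rescue, and an unchanged total tau band wouldn't exclude neutralisation.

I also expect changes in HSP90-dependent kinases upstream of cofilin. Their net direction is uncertain, since losing LIM kinase would lower phosphorylation, but a twofold shift is plausible. Your drug-treated vector cells will help here: a similar fold rise would suggest an effect independent of tau. No rise, however, would fit both chaperone protection and your hypothesis.

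I would conclude that 17-AAG reverses the phospho-cofilin decrease, without attributing that to epichaperomes. I'd blot for HSP70, total cofilin and phospho-tau, and use native gels to check that tau promotes stable HSP90 assemblies. Then I'd try an epichaperome-preferring compound such as PU-AD, at a dose shown to dismantle them without inducing HSP70 or lowering tau. Rescue under those conditions, persisting after HSF1 knockdown, would support your reading.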